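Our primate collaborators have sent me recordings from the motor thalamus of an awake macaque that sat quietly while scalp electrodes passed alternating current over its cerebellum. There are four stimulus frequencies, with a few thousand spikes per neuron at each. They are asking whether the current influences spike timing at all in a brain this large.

With so much cerebellar folding, both half-cycles could drive these neurons, leaving opposite firing phases that erase each other in the usual locking score. I can't assume the rat pattern carries over to awake monkeys, so I'll look at histograms for all four frequencies. For each set of N phases θ, I'll take the larger of |mean(exp(iθ))| and |mean(exp(2iθ))|, since doubling makes opposite phases coincide, and test it against a cautious 4.2/√N. I won't report an absence of locking unless both fall short, or trust twin peaks before excluding artifact.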